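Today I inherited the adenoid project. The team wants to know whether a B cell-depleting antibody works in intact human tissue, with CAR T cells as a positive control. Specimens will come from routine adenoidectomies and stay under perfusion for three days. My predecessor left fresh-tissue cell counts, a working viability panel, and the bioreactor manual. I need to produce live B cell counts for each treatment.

The standard setup sandwiches tissue between collagen sponges, but that lets lymphocytes leak into the medium and leaves the remainder less viable. In a depletion assay, I could mistake departed cells for killed ones.

So I will encase each set of four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C instead. Each solidified gel gets 10 mL of medium, with alternating 3 mL strokes at 1 mL/min.

Will that shut out my positive control? Pore size suggests so, but CAR T cells do reach embedded lymphoid tissue in low numbers and reduce B cells over about two days. I will add all treatments on day one and collect on day three, comparing antibody with isotype control and CAR T cells with untransduced cells.

Adenoid resembles tonsil, which keeps less well than lymph node, and I cannot assume the modest evidence transfers. My first specimen will go into both mounts. I will compare viability relative to fresh tissue and calculate retention as tissue cells divided by tissue plus medium cells.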